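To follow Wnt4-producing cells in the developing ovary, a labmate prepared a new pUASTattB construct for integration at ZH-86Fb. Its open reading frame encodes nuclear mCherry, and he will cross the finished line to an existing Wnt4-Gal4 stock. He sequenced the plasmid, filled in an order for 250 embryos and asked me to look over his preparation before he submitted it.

Start by reading what the insert encodes, because that decides whether the standard vector is suitable. His encodes nuclear mCherry, so the order can go ahead.

Trouble arises when pUASTattB carries a potent untagged ligand such as Wnt4 itself. Injected animals can then die without Gal4, probably from basal hsp70 activity, and an insulated backbone is worth specifying at the outset because more injections may not help. Even that outcome varies among labs, at least for Wg, so anyone injecting a ligand should check survival against a harmless control.

In this project, Wnt4 only identifies the driver used in a later cross. Background transcription from the new plasmid would make a trace of fluorescent protein and no Wnt. Recloning would cost time without removing any such risk.

I told him to inject the planned batch, keep the normal survival records, breed the adults and select marked offspring. He should then confirm integration and image ovaries with and without the driver to verify that the signal depends on Gal4.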